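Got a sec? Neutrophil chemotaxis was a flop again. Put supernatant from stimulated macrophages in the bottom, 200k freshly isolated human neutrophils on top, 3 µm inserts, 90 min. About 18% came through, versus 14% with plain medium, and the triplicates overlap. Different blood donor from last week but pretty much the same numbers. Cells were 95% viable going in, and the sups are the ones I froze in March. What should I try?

Run a positive control next, using 10 nM fMLP or 10 to 50 ng/mL IL-8. My best bet is that high background is hiding a modest response, since 14% is a lot for plain medium, and two similar runs make the donor an unlikely cause. I'd consider these in order.

1. The neutrophils may be activated, or have too long to wander through. Viability won't reveal either. Cut to 30 to 45 minutes, isolate at room temperature in endotoxin free buffer without calcium or magnesium, keep red cell lysis brief and use them promptly. Run the assay in RPMI with 0.5% BSA.
2. Serum, if your medium contains it, attracts neutrophils and raises the baseline. Match its concentration above and below the insert in every group, and collect future sups in BSA medium.
3. The sups may be too weak or too strong, because chemotaxis has a bell shaped dose response. Try neat, 1:3, 1:10 and 1:30, and measure IL-8 if the macrophages are human. Low IL-8 would make me question the stimulation.
4. Storage may have cost you activity. Chemokines generally keep well at minus 80°C, but repeated thawing hurts, and lipids such as LTB4 are less stable. Use an untouched aliquot.

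One plate should separate these. Run BSA medium, your usual plain medium, fMLP and the four sup concentrations in triplicate. Add wells with 200,000 cells placed directly in the bottom as your 100% reference. You'd hope for background below about 10% and fMLP several times higher.

If fMLP works and the sups don't, make a fresh batch with more macrophages per mL. If only your usual medium gives high background, blame serum. If BSA medium is high too, or fMLP fails, work on the isolation, switching to magnetic negative selection if necessary.

Check for bubbles under the inserts, and add EDTA to 5 mM in the bottom before harvesting. Responding neutrophils stick to the membrane and plastic, so you may be undercounting precisely the wells that worked.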